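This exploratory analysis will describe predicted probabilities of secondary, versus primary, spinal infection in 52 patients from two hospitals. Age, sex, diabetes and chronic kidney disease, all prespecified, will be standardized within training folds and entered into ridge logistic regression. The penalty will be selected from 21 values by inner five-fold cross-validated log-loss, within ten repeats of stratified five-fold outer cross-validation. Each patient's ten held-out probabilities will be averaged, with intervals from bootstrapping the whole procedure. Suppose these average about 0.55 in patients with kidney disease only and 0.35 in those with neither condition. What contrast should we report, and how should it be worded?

With 52 patients, overfitting could push probabilities toward the extremes. However, there are only four prespecified predictors, ridge shrinks predictions toward the overall rate, and tuning on log-loss penalizes overconfidence. Each probability also comes from a model that never saw that patient. Systematic exaggeration is therefore unlikely, and the bootstrap interval will convey the imprecision.

We will report a difference of about 20 percentage points, worded as follows: "In this exploratory analysis, the mean cross-validated predicted probability of secondary infection was 0.55 in patients with chronic kidney disease but no diabetes and 0.35 in those with neither condition, a descriptive difference of 0.20 (95% bootstrap interval, X to Y)."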